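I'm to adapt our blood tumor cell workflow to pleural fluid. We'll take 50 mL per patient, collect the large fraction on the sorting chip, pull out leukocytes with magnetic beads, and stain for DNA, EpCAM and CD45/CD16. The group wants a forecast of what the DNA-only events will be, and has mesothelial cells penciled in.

That label would rest wholly on absent signals. When size admits an object and surface antigens decide its removal and identity, something that has shed its membrane is retained and looks just like an unfamiliar cell type.

In blood, this workflow can leave bare nuclei as the leading background class, outnumbering erythroblasts by a wide margin. Effusions do contain mesothelial cells, so I can't import the proportions. Still, I suspect a mixture, in which free nuclei would inflate our mesothelial count.

I'll mark that forecast unconfirmed and test it. Alongside a mesothelial marker, glycophorin A and CD41, I'll include fluorescent concanavalin A to label nuclear envelopes, choosing the cutoff from intact effusion cells and nuclei isolated from them. Bare nuclei should be lectin-positive, negative for every antibody and without cytoplasm in brightfield. They get their own tally, and patterns fitting no class stay unclassified.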